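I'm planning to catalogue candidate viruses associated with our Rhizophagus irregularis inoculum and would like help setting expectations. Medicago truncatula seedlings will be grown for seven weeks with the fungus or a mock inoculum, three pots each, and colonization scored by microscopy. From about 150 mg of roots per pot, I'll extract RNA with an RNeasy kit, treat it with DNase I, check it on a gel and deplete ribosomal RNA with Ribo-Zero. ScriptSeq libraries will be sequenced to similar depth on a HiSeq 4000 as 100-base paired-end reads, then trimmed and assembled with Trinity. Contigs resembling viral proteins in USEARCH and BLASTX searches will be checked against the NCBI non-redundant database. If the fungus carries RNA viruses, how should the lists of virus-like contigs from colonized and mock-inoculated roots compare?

Fungal viruses should follow the fungus, whereas plant-derived and reagent sequences should occur in both treatments. Trinity could misjoin reads, but that would mostly give chimeric or redundant versions of real viral sequences. It is very unlikely to invent a long viral polymerase reading frame that recurs in separate colonized pots, so it could alter the contig count without changing the comparison.

Expect a longer list from colonized roots, comprising any shared background plus contigs absent or nearly absent from the mocks. These will probably include mitovirus-like polymerase sequences, with more reads where colonization is heavier. That colonization-specific set is your catalogue of candidate viruses associated with the inoculum.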